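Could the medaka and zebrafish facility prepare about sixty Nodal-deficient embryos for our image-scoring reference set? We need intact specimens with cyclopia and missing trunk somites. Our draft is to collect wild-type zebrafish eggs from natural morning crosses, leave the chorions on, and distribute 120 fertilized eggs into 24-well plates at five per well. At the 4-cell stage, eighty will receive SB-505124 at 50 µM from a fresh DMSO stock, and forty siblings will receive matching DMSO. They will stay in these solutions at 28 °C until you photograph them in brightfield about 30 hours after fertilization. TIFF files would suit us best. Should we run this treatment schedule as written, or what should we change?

It helps to follow everything that touches the embryo, starting with the drug. SB-505124 blocks ALK4, ALK5 and ALK7, the receptor group through which Nodal signals. Nodal induces mesoderm and endoderm during the late blastula and early gastrula stages, so adding inhibitor at four cells gives it time to enter first. An early, strong block should remove most trunk somites and the midline tissue that splits the eye field, and 50 µM is an appropriate dose for that.

The same receptors also carry Activin and TGF-beta signals, so leaving the drug on inhibits those too. That would matter if you were assigning a late defect specifically to Nodal. Your two features are determined early, however, and such embryos generally remain intact at 30 hours. Washing out would add handling without improving the pictures.

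Next come the things meant to do nothing. DMSO can disturb development at high concentrations, but a usual 10 mM stock gives only 0.5%, and the siblings control for it. The chorion admits this small molecule well enough, and it is transparent enough for recognizing these large defects. Plastic and yolk can soak up some drug, but five embryos in a normally filled well are a light load, and the fresh solution does its essential work within hours.

Finally, sixty specimens from eighty requires 75% to be usable. That is reasonable when you start with fertilized, normally cleaving eggs and a strongly effective dose. By 30 hours, eyes and somites are readily scored.

Run the schedule as written. I am confident it will produce cyclopia with loss of trunk somites, and reasonably confident you will get about sixty intact specimens to photograph as TIFF files.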